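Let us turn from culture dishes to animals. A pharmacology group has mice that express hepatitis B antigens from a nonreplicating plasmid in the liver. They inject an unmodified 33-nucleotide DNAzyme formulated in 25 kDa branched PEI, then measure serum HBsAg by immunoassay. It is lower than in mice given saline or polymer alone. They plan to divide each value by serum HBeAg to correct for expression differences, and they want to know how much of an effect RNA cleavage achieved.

What catches a specialist's eye is the pairing of short, unmodified DNA with branched PEI. That complex can lower HBsAg without recognizing any transcript. In cultured producer cells, expect it to remove about half while sparing viability and HBeAg. Polymer alone will not reveal this, and neither will free DNA or a plasmid complex.

The essential group therefore receives a non-targeting, single-stranded 33-mer in PEI, with the same backbone, dose and mass ratio. Call its serum signal C and the DNAzyme group's signal T. The sequence-specific effect is 1 − T/C. Because that assumes multiplying effects, show both groups against saline as well.

They should also hold off on dividing by HBeAg. In mice given a viral plasmid, these complexes can depress both antigens, so the ratio could mislead. Animal evidence is thin, and only their own control group can tell them the size of either drop.

Before crediting cleavage, they should see less target RNA in the liver than with the matched complex, and activity that survives a change of carrier.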